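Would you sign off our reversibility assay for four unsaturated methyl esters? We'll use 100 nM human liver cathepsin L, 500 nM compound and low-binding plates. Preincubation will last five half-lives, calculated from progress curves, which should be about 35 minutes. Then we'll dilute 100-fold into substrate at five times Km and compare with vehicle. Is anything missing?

You are using the speed of one response to decide how long to wait for another. If the second is slower, you'll report that it doesn't occur. Red cell researchers face this with Yoda1, which draws water out of cells within minutes in saline but looks useless in culture medium unless they wait hours.

Your half-lives are the saline timetable. They describe loss of activity, probably through a complex that can still come apart, so slow inactivators would pass as reversible.

Esters like these can shut cathepsin L down in half an hour while taking hours to do so permanently. Keep your concentrations, but preincubate for both 1 and 12 hours. Age a vehicle control for each, since fresh enzyme would exaggerate inactivation. Call an ester reversible over that interval only if substantial recovery persists undiminished.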